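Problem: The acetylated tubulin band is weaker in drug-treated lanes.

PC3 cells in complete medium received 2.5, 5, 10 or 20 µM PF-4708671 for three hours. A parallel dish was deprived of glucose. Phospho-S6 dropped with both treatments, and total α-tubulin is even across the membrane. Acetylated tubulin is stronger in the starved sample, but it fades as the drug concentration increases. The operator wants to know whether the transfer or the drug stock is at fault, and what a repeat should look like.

Likely cause: This is the expected direction for the drug, and a good repeat should show it again.

Stress that suppresses mTORC1 leaves S6K1 inactive and dephosphorylated at Thr389. PF-4708671 leaves it inactive but hyperphosphorylated there, a state reported to favor the nucleus. Phospho-S6 cannot distinguish the two. In the working model, dephosphorylated S6K1 in the cytoplasm supports tubulin acetylation. The drug drains that pool, so it resembles loss of the protein even though the protein remains.

What to do:

1. Write out how each treatment affects S6K1 abundance, activity, phosphorylation and location. A mismatch in any one means you cannot assume matching results.
2. Repeat the three-hour dose series and add a time course at about 10 µM. Match the vehicle throughout, and keep starvation separate.
3. Probe the same lysates for phospho-Thr389, total S6K1, phospho-S6, total S6, acetylated tubulin and total α-tubulin.
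4. Divide acetylated by total tubulin in each lane, then divide by that ratio in the vehicle control. There is no standard size for the decrease, so use your own series.
5. Confirm that the drug lowers phospho-S6 and acetylation while raising phospho-Thr389. If phospho-S6 falls, the stock is working. Starvation should lower both phosphorylation signals and raise acetylation.
6. Compare with S6K1 depletion, which should lower acetylation, and re-expression, which should restore it. S6K2 may partly compensate.

Limits: Evidence for the drug effect is confined to one cell line, and relocation and kinase independence are inferred. A need for catalysis or an off-target action could also explain the fall. To investigate, treat S6K1-deficient cells, measure nuclear and cytoplasmic S6K1, and compare rescue by kinase-dead, non-phosphorylatable and phosphomimetic variants. Do not apply this entry to mTORC1 inhibitors, and measure Thr389 before applying it to another S6K1 inhibitor.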